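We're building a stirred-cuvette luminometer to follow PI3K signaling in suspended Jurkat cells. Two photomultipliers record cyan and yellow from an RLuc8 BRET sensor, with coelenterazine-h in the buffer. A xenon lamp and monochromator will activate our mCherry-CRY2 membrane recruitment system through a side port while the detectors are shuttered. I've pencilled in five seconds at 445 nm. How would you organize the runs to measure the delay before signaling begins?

Set the monochromator to 490 nm and shorten the exposure to 100 ms, keeping the slits narrow enough to exclude the 440 nm region. Your shutters protect the detectors, but the luciferase and substrate still get illuminated. Seconds of light near 440 nm can leave them dimmer for up to about two minutes. The loss is greater in cyan, so yellow/cyan would already be elevated when the shutters reopened, hiding the delay you want.

Next, establish the dose. Try approximately 55 µW/cm² at the sample and promptly examine an aliquot using only mCherry excitation. Settle on the least light that gives dependable membrane recruitment. A suspension scatters light, and these values come from adherent HeLa cells, so yours may need adjusting.

Before the real runs, load a cuvette with sensor-expressing cells lacking CRY2, at matching density and substrate concentration, and fire the same pulse. Look at each detector's trace and confirm that the ratio is steady. You can then measure the delay from the pulse to the first sustained rise in your CRY2 cells.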